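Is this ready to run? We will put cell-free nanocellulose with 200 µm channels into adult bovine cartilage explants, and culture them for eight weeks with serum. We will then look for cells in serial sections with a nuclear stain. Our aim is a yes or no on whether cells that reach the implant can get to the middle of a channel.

Reply: Cells on an implant can have two explanations, which distorts comparisons when only one deserves credit. Similarly, rejecting a lookalike picture can reflect either sharp memory or failure to recall the original.

In long cultures, an eroding cartilage surface apparently releases chondrocytes, so decaying controls can seem to recruit better than protected tissue. Reports are mixed, and people ranking treatments should check by grading erosion beside every count.

You, however, are asking only whether cells can get down a channel. Erosion may well supply them, but a cell in the middle shows access however it left the cartilage. Go ahead as planned, and record interior cells separately from those on the outside.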